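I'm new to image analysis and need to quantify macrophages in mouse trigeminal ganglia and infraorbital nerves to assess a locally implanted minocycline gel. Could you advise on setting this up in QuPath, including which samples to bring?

I'd measure percentage Iba1-positive area, since branching macrophages are hard to count reliably. Add CD68 for phagocytic activity, NeuN for ganglion neurons and DAPI.

For a first session, bring ganglion and nerve sections from two or three mice each from the minocycline, blank gel, sham (same surgery, no gel) and naive groups, plus a no-primary control. Include your brightest and dimmest slides. Contralateral tissue helps, but absorbed drug may reach it. Neither naive nor contralateral tissue replaces shams, because a carrier may recruit macrophages even to nearby tissue it doesn't touch. Compare blank gel with sham to check whether yours does.

Image at 20x with fixed, unsaturated exposures, then work through these steps:

- Create a project from the original microscope files, set the image type to fluorescence and check the pixel size.
- Mask the image names, then outline neuron-rich maxillary regions of the ganglion and nerve fascicles at set distances from the gel. Exclude folds and outline the sheath separately, since gel itself can attract macrophages.
- Under Classify, choose Pixel classification, then Create thresholder. Start with the Iba1 channel at about 0.5 µm per pixel and a smoothing sigma of 1.
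- Check one threshold per tissue across your pilot images, then apply it unchanged and export the annotation measurements.

Average three to five spaced sections per tissue, because the mouse is your replicate.

If uneven background defeats the threshold, train a pixel classifier on examples from every group. For cells per mm², count Iba1-positive cells containing a nucleus with the Points tool.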